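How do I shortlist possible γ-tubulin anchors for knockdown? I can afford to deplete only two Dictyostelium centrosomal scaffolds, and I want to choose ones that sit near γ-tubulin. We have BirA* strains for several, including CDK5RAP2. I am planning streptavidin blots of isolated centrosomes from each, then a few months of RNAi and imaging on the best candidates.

Most people would choose the two strains with the darkest γ-tubulin band. That could send your months of RNAi in the wrong direction. γ-Tubulin is faint with CDK5RAP2 as bait, so you might drop a real neighbor at the outset.

Spend one strain on putting BirA* on γ-tubulin. This turns the CDK5RAP2 pairing into a strong signal, and lets you test whether your other scaffolds benefit too. Expect the fusion itself to stay pale. Poor biotin acceptance is one possible reason, but you don't need the reason to proceed.

Verify centrosomal localization, then blot the new strain with the scaffold strains and a ligase-only control. Locate each protein by antibody and look for scaffold bands above background, clear of the fusion band. If the whole lane is at background, troubleshoot the construct.

A scaffold missed in both directions remains unconfirmed and needs a different assay. Choose your knockdowns from those clearly supported in either direction, and let the depletion experiments test anchoring.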